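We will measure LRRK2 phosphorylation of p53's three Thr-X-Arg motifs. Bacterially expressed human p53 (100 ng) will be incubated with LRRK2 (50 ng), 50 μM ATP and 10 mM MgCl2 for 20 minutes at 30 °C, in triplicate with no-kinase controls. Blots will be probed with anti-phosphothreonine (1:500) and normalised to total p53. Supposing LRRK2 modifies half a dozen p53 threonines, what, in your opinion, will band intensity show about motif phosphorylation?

A general anti-phosphothreonine antibody recognises phosphorylated threonine in many sequence contexts, with an affinity that varies with the neighbouring residues. On a blot, all the sites on p53 contribute to essentially one band near 53 kDa, so its intensity is an unevenly weighted sum of whichever phosphothreonines the antibody can see.

One concern is that the antibody, at 1:500, might bind unphosphorylated p53. The no-kinase lanes deal with that. Bacterially expressed p53 should carry essentially no phosphothreonine, so any band there gives the background directly. Autophosphorylated LRRK2 will also react, but runs far above p53.

Phosphates outside the motifs are the real difficulty. If six threonines are modified and there are only three Thr-X-Arg motifs, at least three of the modified sites lie elsewhere. Their signal depends on the kinase just as motif signal does, so subtracting the control will not remove it, and neither will normalisation or replication. Nor can you assign half the signal to the motifs, since occupancy and antibody affinity differ between sites. A strong band could appear with little or no motif phosphorylation.

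In my opinion, the band will show that LRRK2 phosphorylates p53 on threonine in vitro, and give a relative measure of that, but it will not establish whether or how much the motifs are phosphorylated.

I would keep the reaction conditions and add p53 with all three motif threonines changed to alanine, along with the single mutants. A fall in signal would support a contribution from those sites, although mutations can also alter folding or phosphorylation elsewhere. A phospho-Thr-X-Arg antibody would be a more suitable probe, provided its signal disappears with the triple mutant. For direct assignment, scale up the reaction and map the sites by LC–MS/MS, using a second protease because trypsin cuts close to these motifs.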